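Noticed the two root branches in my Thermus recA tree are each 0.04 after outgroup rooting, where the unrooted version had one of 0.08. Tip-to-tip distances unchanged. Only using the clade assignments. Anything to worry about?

No, that's exactly what should happen. Rooting inserts a node on the branch leading to the outgroup, and your software has split the 0.08 into two equal halves. The total is the same, which is why the tip-to-tip distances haven't changed.

The even split is just a convention. Standard reversible substitution models can't tell where along that branch the root lies, so the two values of 0.04 aren't evidence of equal rates or ages. That would only matter if you were using root-to-tip distances, for example in dating.

Your clade assignments depend on the branching pattern and which branch carries the root, and sliding the root along that branch changes neither. If the same bootstrap value appears on both sides of the root, or on only one, that's also normal, because both halves represent one split. You can use the assignments as they are, and just name the outgroup in your methods.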